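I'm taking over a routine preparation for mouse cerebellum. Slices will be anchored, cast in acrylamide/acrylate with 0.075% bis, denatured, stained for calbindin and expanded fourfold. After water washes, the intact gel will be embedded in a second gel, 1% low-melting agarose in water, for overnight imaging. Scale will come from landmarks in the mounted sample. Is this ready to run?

One gel will be set around another, which makes me ask whether they can react. Groups left unspent in one material can be drawn into the reaction that builds the next.

In iterative expansion, dangling vinyl groups from bis can join the next acrylamide network and probably impair its swelling. That is why they are consumed between castings with APS and TEMED in monomer-free water. But such bonding requires another radical polymerization. Agarose is already a polymer and sets by physical association as it cools, so my leftover vinyl groups have no growing chains to join.

The plan can run as written. I'll expand until the size stops changing, surround the gel with lukewarm agarose, let it set, and measure my landmarks before starting the overnight acquisition.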